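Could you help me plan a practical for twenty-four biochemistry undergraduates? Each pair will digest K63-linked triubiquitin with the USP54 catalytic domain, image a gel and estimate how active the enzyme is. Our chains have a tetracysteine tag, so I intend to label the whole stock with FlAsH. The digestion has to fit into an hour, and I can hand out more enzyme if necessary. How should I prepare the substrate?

Please don't commit the whole stock. USP54 cleaves these chains more slowly after FlAsH labeling, so your students would underestimate its activity, and extra enzyme would only conceal the error.

Label a small portion and rehearse with three tubes: labeled, tag-only and native chains. Use 3 µM substrate and 300 nM enzyme in the class buffer, sample across the hour, and stain with Coomassie. If the interference comes from FlAsH sitting on the chain, further cleanup won't cure it, so allow time to build a replacement.

TAMRA gives a serviceable one. Take ubiquitin truncated at residue 75 with a cysteine and an alanine added, and ligate it enzymatically, in tenfold excess, to 180 µM K63 diubiquitin. Purify the trimer, then add 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP. After one hour at room temperature, quench with 5 mM DTT, dialyze, and run size exclusion. Put this batch through the same rehearsal.

Give the class the fluorescent chains that track the native ones, and size the enzyme aliquots for that batch.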